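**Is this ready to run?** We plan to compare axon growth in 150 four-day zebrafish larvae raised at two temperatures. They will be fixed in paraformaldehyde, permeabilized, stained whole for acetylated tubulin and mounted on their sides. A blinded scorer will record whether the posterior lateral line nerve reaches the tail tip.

**Best answer:** Imaging many intact animals raises the question of what lies in front of the target, since overlying organs can make a labelled structure seem absent. At this age the eyes, jaw and gills conceal parts of the brain. For large brain surveys, it pays to fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains free.

Parts of the brain may well be concealed in your larvae too, but that can't change your score. You are following a superficial nerve to the tail, far from those organs, and you need the body in one piece. Go ahead with paraformaldehyde, stain the larvae whole, and score them as planned.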